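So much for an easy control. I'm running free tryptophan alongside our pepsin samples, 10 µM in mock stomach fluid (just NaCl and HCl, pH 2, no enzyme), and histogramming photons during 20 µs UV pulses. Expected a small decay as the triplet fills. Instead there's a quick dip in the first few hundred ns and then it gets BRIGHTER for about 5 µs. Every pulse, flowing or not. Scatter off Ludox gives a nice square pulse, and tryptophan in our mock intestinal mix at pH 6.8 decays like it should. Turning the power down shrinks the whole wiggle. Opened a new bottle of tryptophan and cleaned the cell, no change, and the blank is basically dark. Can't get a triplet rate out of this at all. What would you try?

I'd add 40 mM HEPES (0.477 g per 50 mL), titrating to pH 2 with HCl before making up to volume. Tris should also work.

The rise is probably light-driven proton exchange. Excitation appears to lower tryptophan's carboxyl pKa, turning dim cations into brighter zwitterions. Without buffer, these take microseconds to reprotonate, so they accumulate and mask the triplet decay. Buffer speeds the exchange, even far outside its usual range. The quick dip may be a separate, short-lived protonated triplet, so leave it out of the fit.

I'd try these in order:

- Run 0 to 40 mM buffer at pH 2 and your highest power. Check that the rise vanishes and the shape stops changing, since a residual rise can hide within a decay.
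- Purge a buffered sample with nitrogen. A triplet decay should grow and slow down.
- Run a power series at about 1% duty cycle and fit globally, allowing for slower radical buildup. Use a fluorescence lifetime of 1 ns, since the neutral 3 ns would underestimate intersystem crossing up to threefold. The neutral triplet decay rate, about 0.7 per µs in air, is a rough guide.

Give the pepsin samples the same buffer so the control matches. If the fluid must stay unbuffered, model both protonation forms in the ground and excited states.

If the rise persists in buffer, compare histograms through filters near 350 nm and above 400 nm. Different shapes suggest a second emitter, such as a photoproduct, which a narrower filter may exclude. Nanosecond transient absorption is the best fallback, and can also resolve the short-lived triplet.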